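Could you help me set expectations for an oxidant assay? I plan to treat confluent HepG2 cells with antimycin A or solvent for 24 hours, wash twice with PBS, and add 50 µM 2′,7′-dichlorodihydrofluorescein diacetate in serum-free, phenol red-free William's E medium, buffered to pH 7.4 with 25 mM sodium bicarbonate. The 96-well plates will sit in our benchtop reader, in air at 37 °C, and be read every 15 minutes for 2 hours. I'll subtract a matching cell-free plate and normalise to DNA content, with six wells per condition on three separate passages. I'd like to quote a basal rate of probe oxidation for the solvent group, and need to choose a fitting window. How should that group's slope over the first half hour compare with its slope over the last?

A constant slope requires stable conditions, but 25 mM bicarbonate holds pH 7.4 only under about 5% CO₂. In air, small wells lose CO₂ over tens of minutes, and the pH will probably reach roughly 8 or higher during the run. Alkalinity accelerates both spontaneous deacetylation and oxidation of the probe. Accumulation of deacetylated probe adds further upward curvature.

Subtracting the cell-free plate removes the medium's own contribution, but it cannot correct for the effect of alkalinity on the cells or for their oxidation of the additional hydrolysed probe. DNA normalisation cannot do so either. Probe depletion could flatten the curve, although only a small fraction of the 50 µM supply is likely to be oxidised.

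The last half hour should therefore be steeper than the first, probably even after subtraction, and neither gives a dependable basal rate. The remedy is to supply 5% CO₂ or replace the bicarbonate with about 20–25 mM HEPES, keeping matched blanks because HEPES can also affect probe oxidation. After confirming the final pH, fit the linear stretch following the loading lag. If the setup cannot change, read every few minutes and report the first half hour as an apparent initial rate.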